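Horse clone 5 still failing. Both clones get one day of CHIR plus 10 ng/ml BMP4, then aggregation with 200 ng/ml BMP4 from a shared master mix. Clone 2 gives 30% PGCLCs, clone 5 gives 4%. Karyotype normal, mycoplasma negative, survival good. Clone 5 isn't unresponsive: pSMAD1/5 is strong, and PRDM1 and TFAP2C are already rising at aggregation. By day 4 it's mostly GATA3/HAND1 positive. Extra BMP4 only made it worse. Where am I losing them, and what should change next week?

You are probably losing them to an amnion-like fate in the first day or two of aggregation, because clone 5 gets more BMP than it needs. Early PRDM1 and TFAP2C suggest priming has already started the response, although neither proves germline commitment. GATA3/HAND1 and the worsening with extra BMP4 both fit an overshoot.

Next week I would run these, in order of priority, with clone 2 alongside:

1. Lower the aggregation BMP4. Keep priming unchanged and test 0, 12.5, 25, 50 and 200 ng/ml, holding other cytokines and cell number constant. My bet is 50 or below, and zero could work because primed cells can make their own BMP.
2. Reduce the priming. Clone 5 may be past its competence window by 24 hours. Compare 12 hours of the usual mix with 24 hours of CHIR alone, each followed by 25 or 200 ng/ml BMP4.
3. Check for weak WNT/Nodal priming. In human cells, EOMES is needed to switch on SOX17, and without it BMP favours amnion. If clone 5 has less EOMES and TBXT than clone 2, try CHIR with 20 to 50 ng/ml activin A in place of the priming BMP4. Watch FOXA2, since too much activin gives endoderm.

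To distinguish these, sample at aggregation and at 24 and 48 hours for SOX17, TFAP2C, OCT4 and GATA3, adding EOMES and TBXT at aggregation. Rescue by lower BMP4 alone points to dose. High GATA3 with falling OCT4 before aggregation points to excessive priming, while low EOMES followed by no SOX17 points to poor competence. GATA3 can appear transiently during normal specification, so look for its persistence without SOX17.

On day 4, count SOX17/TFAP2C/OCT4 triple positives per aggregate, because TFAP2C also marks amnion. If even zero BMP4 gives mostly GATA3/HAND1 cells, add 25 to 100 nM LDN193189 after the first day to curb endogenous signalling. If that fails, try an earlier passage or another clone.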